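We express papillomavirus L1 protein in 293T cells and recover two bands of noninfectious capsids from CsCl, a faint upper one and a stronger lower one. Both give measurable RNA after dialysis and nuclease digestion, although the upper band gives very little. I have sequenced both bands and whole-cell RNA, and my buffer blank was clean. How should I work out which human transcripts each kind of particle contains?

Your next experiment should be a purification from cells that make no L1. Cellular complexes can band beside capsids and may protect their RNA from digestion, which matters most in your RNA-poor upper band. Buffer contains no such complexes, and whole-cell RNA does not show what purification retains.

Take matched numbers of empty-vector and L1 cells through the entire protocol together, preferably on three occasions. Pull two fractions from each control tube, level with the two capsid bands, however blank those regions appear. Each density has its own background. Keep all later handling identical.

Use edgeR to test upper against upper and lower against lower. Among adequately counted transcripts, shortlist those enriched at least eightfold at a false discovery rate below 1%. Confirm amounts by RT-qPCR on equal volumes. Anything unenriched remains unresolved from background.

Before saying a transcript is inside, check that breaking the capsids exposes it to nuclease, treating the control the same way. Also reband the upper material, since a steep loss of RNA per unit of L1 would suggest carryover.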